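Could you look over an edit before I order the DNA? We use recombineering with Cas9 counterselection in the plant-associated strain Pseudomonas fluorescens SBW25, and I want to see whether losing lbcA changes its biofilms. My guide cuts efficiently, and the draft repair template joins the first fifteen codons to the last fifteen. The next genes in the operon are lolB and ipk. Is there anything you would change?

Put aacC1 and its promoter in the template, pointing toward lolB, with no terminator. Keep lolB's ribosome-binding site and start codon, select with gentamicin, verify that lbcA is gone and never excise the cassette. Your in-frame fusion could lower expression of those two essential neighbors, leaving only Cas9 escapers alive. In P. aeruginosa, this locus accepts a forward cassette where in-frame deletion fails. The promoter's role is unproven and your species may differ, so measure both downstream transcripts and complement any biofilm defect with lbcA alone.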